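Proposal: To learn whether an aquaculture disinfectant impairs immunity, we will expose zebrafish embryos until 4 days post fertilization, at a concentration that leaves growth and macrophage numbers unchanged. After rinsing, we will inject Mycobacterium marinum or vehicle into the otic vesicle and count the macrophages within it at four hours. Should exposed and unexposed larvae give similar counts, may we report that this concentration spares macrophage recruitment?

Review: General developmental toxicity is the customary objection to such assays, but normal growth and macrophage numbers largely answer it.

My concern is that a claim of no effect would rest on sampling just one part of the area where a response can appear. If even healthy responders mostly end up elsewhere, the control value lies near the floor, leaving an impairment little room to show.

You sample the vesicle interior at an age when macrophages enter it less readily and accumulate in the tissue outside. The disinfectant could substantially thin that outer population while both groups show a few cells within. Similar counts might thus lead you to clear a harmful exposure.

An interior count is suitable at 3 days, so one option is to shorten the exposure and inject then. If the fourth day matters, measure the vesicle together with its surroundings. No standard margin exists, so establish one in unexposed larvae, at the distance where infected and vehicle-injected macrophage densities become equal, and hold it constant. Report inner and outer counts, but base your conclusion on their sum, after subtracting the vehicle mean for each exposure group.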